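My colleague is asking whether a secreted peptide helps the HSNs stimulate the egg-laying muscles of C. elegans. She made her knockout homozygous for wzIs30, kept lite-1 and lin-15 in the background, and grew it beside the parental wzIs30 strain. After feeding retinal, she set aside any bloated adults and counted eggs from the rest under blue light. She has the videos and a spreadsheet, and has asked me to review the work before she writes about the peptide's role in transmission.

These recordings cannot yet separate a transmission defect from a developmental one. Some wzIs30 homozygotes develop abnormal HSNs, which would be expected to lower egg counts. The parental strain corrects for that only if the knockout is equally susceptible, and a peptide mutant may be more so. Removing bloated adults is not a dependable remedy. If the knockout itself causes egg retention, that filter discards the animals most affected by it.

The most valuable change is to repeat the assay in heterozygotes, whose HSNs ordinarily look normal and still respond readily to light.

1. She should assemble and genotype four stocks: knockout and wild type, each with homozygous wzIs30 and without it. All must retain lite-1(ce314), which removes blue-light avoidance, and lin-15(n765ts), which the transgene rescues.
2. She should mate transgenic knockout males to nontransgenic knockout hermaphrodites, and pair the wild-type stocks in the same way.
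3. From each mating she should pick YFP-positive late L4 hermaphrodites. Only the father supplies YFP, so these are cross progeny with one copy.
4. After 24 hours on all-trans retinal, about 20 animals per group should each receive 60 seconds of blue light, alongside no-retinal controls. She should report counts, latency and the fraction that never lay.
5. She should examine HSN cell bodies, processes and vulval synapses by YFP in every genotype, including any rescue line. If knockout neurons remain abnormal, reduced laying cannot be assigned to signaling alone.
6. Because serotonin can mask a co-transmitter's contribution, she should prepare tph-1 single mutants and tph-1 double mutants with her knockout by the same scheme.
7. Every repeat needs new matings, since selfing brings homozygotes back.

The evidence for this damage is qualitative, and its effect on counts is unmeasured, so her first result may hold. Comparing morphology and baseline egg retention at both doses would show how vulnerable her own strains are.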